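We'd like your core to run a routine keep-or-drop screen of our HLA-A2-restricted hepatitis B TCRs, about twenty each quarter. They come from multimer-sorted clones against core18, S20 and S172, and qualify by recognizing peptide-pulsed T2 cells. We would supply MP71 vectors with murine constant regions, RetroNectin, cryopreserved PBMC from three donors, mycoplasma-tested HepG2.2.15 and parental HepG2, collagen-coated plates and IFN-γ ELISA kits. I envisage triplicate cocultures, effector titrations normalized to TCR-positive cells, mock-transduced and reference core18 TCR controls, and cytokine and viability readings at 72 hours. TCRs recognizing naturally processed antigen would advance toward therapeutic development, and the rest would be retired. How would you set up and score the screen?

Pulsed T2 cells receive their peptide ready-made, whereas HepG2.2.15 must encode it, cut it out and load it onto HLA-A2. A silent well could therefore reflect either the receptor or the target, and we need to distinguish those before retiring anything.

On the receptor side, we are well covered. Murine constant regions limit mispairing, normalization handles differences in transduction, and mock cells and parental HepG2 expose background killing and alloreactivity. Secreted viral antigen should not block TCRs, which recognize peptide bound to HLA.

On the target side, HepG2.2.15 carries one genotype D virus. Core18 and S20 vary among genotypes, so a receptor selected on another variant could miss this line yet recognize patients' cells. Then the proteins take different routes. Core is made in the cytosol, within reach of proteasomes. Envelope enters the ER membrane and much of it leaves as particles, so only the fraction degraded in the cell supplies S20 and S172. Both can be naturally presented, but their yields in these cultures may differ from each other and from core18. Our reference TCR establishes only that core18 reaches the surface. We could thus pass every control and still retire a whole envelope specificity because its peptide was scarce. I am confident that this gap exists, though less sure that it would affect your stock.

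I would run your proposed layout, advance TCRs giving dose-dependent IFN-γ and killing above mock and parental backgrounds in at least two donors, and rank them within each epitope, with two precautions. First, confirm once that the line encodes the selecting peptides. Second, retire a TCR only when its peptide matches and another receptor against that epitope, whether candidate or reference, responds in the same run. Otherwise, hold it for retesting on HepG2 expressing the matching full-length antigen.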